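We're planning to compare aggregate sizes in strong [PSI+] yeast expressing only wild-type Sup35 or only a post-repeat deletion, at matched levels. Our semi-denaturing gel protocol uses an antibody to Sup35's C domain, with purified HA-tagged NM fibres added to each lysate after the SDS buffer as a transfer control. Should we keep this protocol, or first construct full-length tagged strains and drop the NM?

Unequal Sup35 abundance would ordinarily be the first objection, but you are matching it.

A tagged fragment in every sample does resemble a known trap, in which a marker alters the living process it tracks. Expressed probes for the lipid PI3P, for instance, sequester it and disperse a recycling compartment. Likewise, co-expressed NM can erase this deletion's effect on size, even as a matching single copy under the native promoter.

To do that, however, it has to be in the cells while aggregates grow and break. Yours arrives after lysis, in detergent, when that activity has stopped. It also lacks the C domain, so your antibody won't confuse it with cellular Sup35.

Keep your protocol. It already is the fragment-free comparison against which any full-length tag would have to be validated. Run the two lysates side by side, and read the sizes from the C-domain blot.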